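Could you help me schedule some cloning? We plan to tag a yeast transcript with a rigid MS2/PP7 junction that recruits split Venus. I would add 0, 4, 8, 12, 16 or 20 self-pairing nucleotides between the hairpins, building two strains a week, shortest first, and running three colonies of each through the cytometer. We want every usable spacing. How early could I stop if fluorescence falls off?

Stopping early assumes that a decline will continue, but you are varying a helical connector. Anything fixed to the end of a growing helix circles away from its partner and then comes round again, so the response can fall and rise.

With split NanoLuc in lysate, this sort of junction goes dark at about 8 added nucleotides and partly recovers at about 18, probably because two nucleotides make one helical step and those lengths approximate a half and a full turn. I can only suspect the same for Venus in yeast. If it holds, week two would tempt you to quit just before the useful longer designs.

Add an 18, book four weeks, and make 0, 8 and 18 the first three strains you build. Check predicted folds and transcript levels, then plot fluorescence against added base pairs without forcing a falling curve. Don't reject the long spacers until you have measured through at least 20 added nucleotides.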